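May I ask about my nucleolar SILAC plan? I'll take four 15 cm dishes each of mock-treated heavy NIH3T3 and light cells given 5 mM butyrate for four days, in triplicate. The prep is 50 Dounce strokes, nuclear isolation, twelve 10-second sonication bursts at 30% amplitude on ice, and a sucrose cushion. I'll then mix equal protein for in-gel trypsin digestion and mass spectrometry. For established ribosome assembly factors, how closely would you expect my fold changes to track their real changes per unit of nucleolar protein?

The step that matters most is isolating the two sets of nucleoli separately, because SILAC only cancels losses after mixing. Four days of butyrate changes cell shape and chromatin, so the treated pellet could carry a different share of contaminants. As a rough illustration, purity falling from 70% to 60% would lower every assembly factor's ratio by about 15%. Faking a twofold change would require purity to halve, which is unlikely if both preparations look clean under phase contrast. A shared offset can also be removed by centring on a broad set of established nucleolar proteins.

Sonication could also strip loosely bound factors more readily from treated nucleoli. However, most assembly factors sit in large preribosomal particles that survive this standard preparation well, and losses common to both samples cancel. I would expect this to affect a few mobile proteins at most.

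With fully labelled heavy cells, your fold changes should track the real changes per unit of nucleolar protein reasonably closely, roughly within 20–30% for factors with several good peptides. Twofold changes should be dependable in direction and approximate size, while shifts near 1.2-fold will be hard to interpret. Your plan suits that question as it stands.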